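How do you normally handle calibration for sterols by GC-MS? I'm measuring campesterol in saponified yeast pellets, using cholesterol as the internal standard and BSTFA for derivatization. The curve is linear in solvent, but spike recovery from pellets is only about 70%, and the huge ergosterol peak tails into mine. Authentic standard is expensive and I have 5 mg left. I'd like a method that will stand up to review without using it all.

I'd use matrix-matched calibration, carried through the whole preparation. Your 5 mg is plenty, since a curve needs only micrograms.

1. Weigh about 2 mg on a microbalance, make a 1 mg/mL stock, correct for purity and store sealed amber aliquots at -20 °C.
2. Spike pellets of a campesterol-free parent strain at six levels, perhaps 0.1 to 10 µg. Add cholesterol before saponification, after checking that your producer makes none.
3. Saponify in 10% KOH in 80% ethanol at 80 °C for an hour, add water and extract three times with hexane.
4. Dry thoroughly, then heat with BSTFA containing 1% TMCS and pyridine (1:1) at 60 °C for 45 minutes.
5. Quantify m/z 382 in SIM, confirm with 472 and 343, and use 368 for cholesterol. To reduce tailing, increase the split, replace the liner and ramp at 2 °C/min through the sterols.

To locate the missing 30%, compare spikes added before saponification and after extraction. If only the early spike is low, improve extraction. If both are, suspect derivatization or ergosterol interference. Persistent overlap calls for a 50% phenyl column, and without a blank strain, use standard addition.

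For review, report blanks, quantification limit, recovery and precision at three levels over three days. A consistent 70% is defensible if corrected QCs fall within 15% of nominal.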